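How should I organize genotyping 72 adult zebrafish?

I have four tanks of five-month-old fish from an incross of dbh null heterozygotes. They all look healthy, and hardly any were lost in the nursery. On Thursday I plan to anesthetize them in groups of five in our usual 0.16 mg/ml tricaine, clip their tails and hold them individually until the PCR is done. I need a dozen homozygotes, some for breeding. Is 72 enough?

It should be, provided you halve the tricaine. Adult dbh homozygotes often die after 0.16 mg/ml but survive 0.08 mg/ml. You cannot pick them out by eye, so use the weaker bath from the very first fish. Waiting for trouble costs you the animals you want.

Mix 4 ml of buffered 4 mg/ml stock with 196 ml of system water. Anesthetize fish singly, and clip once each has lost balance and ignores a gentle tail pinch while still breathing regularly. Expect slower induction, and do not top up the bath. Let any fish that stays responsive recover unclipped, and ask your veterinarian about alternatives.

Transfer clipped fish straight to fresh system water, flushing the gills if breathing falters. Watch until they swim normally, then look again that evening and on Friday morning.

You can expect 72/4 = 18 homozygotes, give or take about four. The dose rests on one laboratory's experience, so genotype any casualties to check it. Homozygotes also sometimes die around mating, so keep spares and maintain the line through heterozygotes.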